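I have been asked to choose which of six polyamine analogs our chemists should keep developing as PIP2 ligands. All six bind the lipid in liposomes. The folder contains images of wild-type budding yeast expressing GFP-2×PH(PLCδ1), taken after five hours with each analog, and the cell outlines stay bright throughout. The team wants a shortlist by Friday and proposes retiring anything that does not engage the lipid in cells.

I should retest with PIP2 partly lowered before retiring anything. At normal levels, this probe can stay put despite an active binder, probably by outcompeting it. I'll induce myristoylated PI3K p110α, which consumes PIP2, confirm intermediate labeling, and compare five hours with and without each analog. Candidates should reduce the percentage of labeled cells more than in kinase-dead controls. They should also preferentially inhibit growth of cells expressing the weaker, otherwise harmless soluble p110α. This approach rests on neomycin alone, so I'll run that alongside. The shortlist must wait for those comparisons.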